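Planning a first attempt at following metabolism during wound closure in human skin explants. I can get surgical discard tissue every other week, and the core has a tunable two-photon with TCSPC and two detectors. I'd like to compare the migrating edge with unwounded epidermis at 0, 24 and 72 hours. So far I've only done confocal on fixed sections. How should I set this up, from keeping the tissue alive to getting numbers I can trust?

I'd use partial-thickness punch wounds in explants cultured at the air-liquid interface, and spend the first donor just practising on unwounded skin.

Collect tissue in cold medium, with ethics approval in place, and set up within hours. Remove the fat, cut 8 mm discs and make a central 2 to 3 mm wound into the upper dermis. Culture on inserts in DMEM with 10% serum and antibiotics at 37 °C and 5% CO2, keeping the epidermis dry and feeding daily. Allow three wounded and three unwounded explants per donor. Reimaging them reduces variation, but separate explants per time point are better if sterility is difficult.

On an inverted microscope, place them epidermis down in a warmed glass-bottom dish with a little HEPES-buffered, phenol red-free medium, for under 30 minutes. Use a 25x or 40x water objective. Excite NAD(P)H at 750 nm, collecting around 440 to 480 nm, then flavins at 900 nm, collecting 510 to 550 nm. Avoid 780 to 810 nm, where keratin can swamp NAD(P)H. At 900 nm, the blue detector shows collagen second harmonic, a handy dermal landmark. Start near 10 to 15 mW at the sample, 256 by 256 pixels and 60 seconds per image, and repeat a field to check for damage. Take three or four edge fields per wound. Expect little migration at 24 hours and a clearer tongue by 72.

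Each session, record an instrument response with urea crystals and a reference dye. Bin to several thousand photons per decay for biexponential fits, or use phasors if counts are low. Expect NAD(P)H components near 0.4 and 2.5 ns. Keratin, at about 1.5 ns, can pass for bound NAD(P)H even in basal cells and with a good fit, so compare amplitude-weighted mean lifetimes and treat bound fractions as apparent. On your practice skin, sweep 725 to 810 nm to check that your wavelength sits below any rise towards 1.5 ns. On a spare explant, confirm that rotenone plus antimycin A shortens the mean lifetime.

The main trap is comparing different layers, because their keratin content differs and melanin adds a very short lifetime. Analyse basal and suprabasal cells separately, excluding stratum corneum and pigmented pixels. Donors are your replicates, so plan on five or six. Finally, fix the explants and use your sectioning experience to confirm the tongue's position and viability. Stain for keratins 14 and 16 too, since wounding changes keratin expression, which could mimic a metabolic shift at the edge.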